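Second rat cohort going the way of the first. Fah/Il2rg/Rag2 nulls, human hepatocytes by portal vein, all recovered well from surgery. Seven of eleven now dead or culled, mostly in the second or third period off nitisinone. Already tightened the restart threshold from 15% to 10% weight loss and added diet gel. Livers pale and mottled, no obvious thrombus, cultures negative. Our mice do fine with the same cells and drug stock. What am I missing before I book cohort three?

My best bet is that waiting for weight loss makes your withdrawals too long for rats. They develop liver failure faster than Fah-null mice, while human cells repopulate them more slowly, so the graft can't yet support them in cycles two and three. Weight tracks the injury poorly and ascites can mask losses, which would explain why 10% wasn't enough.

Put the four survivors back on nitisinone now and review them with your vet. Next time, replace complete withdrawal with a fixed cycle of seven days at 0.2 mg/L and four at 5 mg/L, starting a week before transplantation and continuing throughout. Rescue earlier for weight loss, poor appetite or lethargy, but never extend the low phase because they look well, since nine-day phases can kill even at this dose. This cycle plus retrorsine makes up the rat protocol called survival-assured liver injury preconditioning (SALIC), which is the one to work from.

The second possibility is incomplete recovery between cycles. Good stock can still underdose a rat that drinks little, and unmedicated gel reduces drinking further. Measure intake, check that the concentration is the one recommended for your rat line, and give the first restart doses by mouth, typically around 1 mg/kg daily. If four days isn't enough, stay at full dose until weight and bilirubin recover.

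Third, poor engraftment may leave them without any graft support. Retrorsine (30 mg/kg intraperitoneally, two weeks before transplantation) helps human cells compete, but adds injury, so establish tolerable cycling first.

To separate these, measure ALT, bilirubin, glucose and creatinine at both ends of an injury phase. A steep rise in liver markers means it is too long, while abnormal starting values mean inadequate recovery. You can also get H&E on stored liver and kidney, FAH staining and human albumin now. Widespread host injury around small healthy human clusters supports the timing explanation, whereas no human cells points to delivery or rejection.

Tolerance may differ between colonies, so before booking cohort three, take four to six untransplanted rats through two months of the new cycles, which costs no hepatocytes. If they still decline, shorten the low phase to five days. Plan on about seven months to reach perhaps 30% repopulation, and stay with mice for work needing much more.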